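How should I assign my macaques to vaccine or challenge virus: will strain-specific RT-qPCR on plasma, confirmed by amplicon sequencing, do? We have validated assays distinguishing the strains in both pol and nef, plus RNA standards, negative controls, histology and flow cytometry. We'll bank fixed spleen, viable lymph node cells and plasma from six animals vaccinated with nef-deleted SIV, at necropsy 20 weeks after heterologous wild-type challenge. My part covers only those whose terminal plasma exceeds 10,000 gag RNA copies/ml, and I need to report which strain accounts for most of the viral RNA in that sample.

Above 10,000 gag copies/ml, an ordinary plasma extraction should supply ample template for identifying a majority population. Random dropout could hide a rare variant, but is unlikely to reverse a clear predominance. Validated assays and RNA standards address cross-reaction and unequal efficiency, while the negative controls address contamination.

Each reaction literally counts RNA carrying one short diagnostic sequence. Calling that a strain assumes that the rest of the genome has the same origin. Could that fail here? Yes, because a live vaccine and a challenge virus have had 20 weeks in which to recombine, and a vaccine-derived genome that acquired intact nef could be strongly favored. A nef assay alone would call it challenge virus, and sequencing that same amplicon would simply agree.

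But you already distinguish the strains in pol as well. That recombinant would appear as predominantly vaccine in pol and challenge in nef, so the most plausible misleading result is visible with your existing assays. A simple mixture should instead give roughly similar strain proportions at both sites. Sequencing then confirms that each product has the identity assigned to it.

Could exchanges elsewhere escape both assays? They could, for example through two crossovers around env. Agreement therefore supports an assignment at pol and nef without proving an entirely parental genome. Whole-genome sequencing would matter for mapping breakpoints or explaining vaccine failure, but your report does not need either.

Do the banked tissues add anything? Spleen and lymph nodes might harbor a different balance of viruses, yet your claim concerns RNA in terminal plasma, which you are measuring directly. Histology and flow cytometry would not improve that assignment.

Your proposed method will do. Run the pol and nef assays against their standards, confirm the amplicons, and name the predominant strain where both loci agree, stating that basis. Where they clearly disagree, report a probable recombinant with the origin of each locus, and where the quantities are too close to separate, report a mixed population.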